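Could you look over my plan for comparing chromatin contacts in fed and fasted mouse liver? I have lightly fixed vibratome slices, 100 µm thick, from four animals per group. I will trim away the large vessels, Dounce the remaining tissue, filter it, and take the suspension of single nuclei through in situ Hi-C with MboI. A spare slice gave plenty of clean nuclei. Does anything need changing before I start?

Your slices are fine as they are. Thickness matters when MboI has to work inside an intact section, where digestion can be poor beyond about 10 µm. You release the nuclei first, so the enzyme reaches each one directly. Cutting thinner would only slice open more of the nuclei you want to recover.

Go ahead with your usual protocol. Count the nuclei, permeabilize with SDS, quench with Triton X-100, digest, fill in with biotin and ligate. Keep the routine gel aliquots to confirm that the DNA shortens after digestion and lengthens after ligation.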